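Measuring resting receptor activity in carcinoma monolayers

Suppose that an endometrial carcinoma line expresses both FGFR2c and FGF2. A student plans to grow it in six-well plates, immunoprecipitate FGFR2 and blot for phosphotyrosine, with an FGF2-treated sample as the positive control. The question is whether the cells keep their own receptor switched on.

The most consequential choice is the overnight medium. Routine starvation can reduce cellular FGF2 and resting phosphorylation together while sparing the response to added ligand. The blot then looks like a sound negative. This effect is established in one endometrial line in flat culture. Laboratories report differing outcomes, and FGF7–FGFR2 signaling in rhabdomyosarcoma can continue without serum, so examine each line as follows.

1. Maintain one set of wells in 10% serum while a second spends 16 hours in 0.5%.
2. Treat each set for 30 minutes with or without 10 ng/mL FGF2, plus vehicle or 300 nM infigratinib. Include 5 µg/mL heparin sulphate throughout.
3. Normalize phosphotyrosine to total FGFR2 and subtract the matching infigratinib value.
4. Stain companion wells for FGF2 in both media, without added ligand.

This detects activation, but attributing it to the cells' FGF2 requires knockdown and rescue. If both sets lack basal signal, confirm the FGF2 response before reporting none detected. If signal and ligand withstand starvation, use low serum. If the signal falls, continue in 10% serum.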